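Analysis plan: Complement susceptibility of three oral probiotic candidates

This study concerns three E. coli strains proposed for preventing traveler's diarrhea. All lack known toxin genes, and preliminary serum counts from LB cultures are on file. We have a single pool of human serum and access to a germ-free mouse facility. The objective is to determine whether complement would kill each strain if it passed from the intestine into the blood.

Every strain will be grown in M9 with 0.4% glucose alongside LB before it meets serum. The preliminary counts are insufficient because killing after LB can become replication after minimal medium. Starters will be washed, supplements restricted to requirements, and growth phases matched. Sensitive and resistant controls will undergo both preparations.

A third preparation will come from fresh feces of germ-free mice colonized with one strain for five days. It will be suspended, cleared by slow centrifugation and washed, with no intervening culture that could erase gut adaptation. We expect it to track M9, but will test this because supporting evidence is sparse.

Each preparation, at about 10⁶ CFU/mL, will be added to nine volumes of normal or heat-inactivated serum. Counts at zero, one and three hours, repeated on separate days, will give uncapped F = CFU(t)/CFU(0) and the complement effect, log₁₀(F inactivated/F normal).

A strain will be called sensitive only if F in normal serum is clearly below one for all preparations. Replication will indicate a hazard without establishing gut escape.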